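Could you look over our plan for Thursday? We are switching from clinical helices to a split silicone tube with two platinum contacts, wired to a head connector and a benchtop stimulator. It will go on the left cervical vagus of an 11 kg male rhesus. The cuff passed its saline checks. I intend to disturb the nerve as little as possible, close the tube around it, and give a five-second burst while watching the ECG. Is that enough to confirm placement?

I would change both the dissection and the test. A tube, like a helix, can stimulate whatever it surrounds. The rhesus sympathetic trunk usually travels against the vagus and may share its covering, so minimal dissection risks enclosing both and even reversing the cardiac response.

1. Arrange for propofol anesthesia with spontaneous breathing, and record respiration alongside the ECG.
2. Open the carotid sheath and bluntly mobilize about 3 cm of nerve with vessel loops.
3. Find the trunk under the microscope and follow it from end to end, since it can join partway. If you see only one nerve, suspect fusion.
4. Separate the two, which matters more than anything else here. Dissect a distinct trunk aside. If they are fused, gently open the common adventitia or epineurium, sparing the fascicles, even though you would normally preserve that layer.
5. Close the tube, confirm that the trunk is entirely outside, and measure impedance as an electrical check only.
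6. Give biphasic pulses at 30 Hz and 100 µs per phase for 30 seconds, resting at least 30 seconds before and after. Breathing takes about 15 seconds to slow, so your burst could miss it.
7. Step up from 0.2 mA, repeating trains, until 100 × (rate − baseline) / baseline is reliably below −20 for breathing. Helices typically need 0.8–1.2 mA, but establish your own cuff's threshold.
8. Expect the heart to slow only slightly, and do not add current to force bradycardia. If it accelerates, search for trapped sympathetic tissue, reseat, and repeat.
9. From about two weeks, use 10-second trains awake and look for falling expired carbon dioxide on nasal capnography. Stop at any discomfort.

The evidence is limited, especially for the cardiac warning, so keep your traces from before and after any reseating. Even a clean result cannot exclude sympathetic fibers within the vagus itself.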